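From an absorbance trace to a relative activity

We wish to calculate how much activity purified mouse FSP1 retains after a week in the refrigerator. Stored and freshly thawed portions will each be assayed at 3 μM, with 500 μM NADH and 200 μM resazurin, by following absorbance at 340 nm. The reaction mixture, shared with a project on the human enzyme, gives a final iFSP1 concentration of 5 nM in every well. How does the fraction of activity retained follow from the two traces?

Divide the initial slope for the stored portion by that for the fresh portion. To see why, note that absorbance is proportional to concentration, so the early slope is s = −kv, where v is the reaction rate and k combines the path length with the absorbance change per unit of reaction. Both portions share k, which gives s(stored)/s(fresh) = v(stored)/v(fresh). At equal protein concentrations, this is the fraction of activity retained.

An inhibition term matters when iFSP1 reaches micromolar doses, since it inhibits purified mouse FSP1 in this assay with an IC50 of roughly 13 μM. Here it is present at 5 nM, thousands of times lower and far from the doses at which nonspecific effects or assay interference are in question. Even if every inhibitor molecule bound an enzyme molecule, it would occupy only 0.005/3 of the protein, or less than 0.2%.

Use the shared mixture as it is, fit the first 10 readings after adding resazurin, and report 100 × s(stored)/s(fresh) as the percentage retained.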